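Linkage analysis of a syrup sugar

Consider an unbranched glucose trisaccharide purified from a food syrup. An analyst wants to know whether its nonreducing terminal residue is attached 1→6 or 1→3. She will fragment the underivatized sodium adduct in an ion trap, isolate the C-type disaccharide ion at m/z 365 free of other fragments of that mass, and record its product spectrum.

Compare m/z 305, 275 and 245, the losses of 60, 90 and 120 Da. In a branched glycan, cutting the 3-arm off last can make the 90 Da loss the largest even for a 1→6 linkage. This sugar has never carried a branch, so the standard reference serves and one fragmentation route is enough.

Assign 1→6 when the three intensities stand at approximately 5:3.5:1. Assign 1→3 when the peak at m/z 275 reaches five or more times the height of each of its two neighbors.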